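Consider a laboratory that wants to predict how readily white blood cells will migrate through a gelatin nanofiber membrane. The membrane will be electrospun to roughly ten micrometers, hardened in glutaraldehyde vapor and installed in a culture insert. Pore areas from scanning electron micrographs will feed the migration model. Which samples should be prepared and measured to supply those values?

Pore areas come from outlining the gaps between fibers in an image, so they describe the mat only at the stage when it was sampled. Crosslinking vapor can swell and merge bare gelatin, and a model built on freshly spun mats may then count openings that no longer exist.

Thin gelatin deposited on a thick bed of polyvinylpyrrolidone (PVP) fibers retains its fiber dimensions during one to two hours of vapor treatment at room temperature. The bed becomes a brittle film, which can support installation and then be dissolved. Unsupported gelatin may also withstand this exposure, so the choice is made by comparison.

Spin bare, foil-backed and PVP-backed samples together, with about 175 µm of PVP. Expose them in separate, identical closed jars in a hood to vapor from 25% glutaraldehyde for 90 minutes. Mount them dry, immerse them, quench and wash. Measure diameters and pores on fresh, crosslinked and washed pieces.

Choose bare gelatin if it stays fibrous and installs intact, and turn to PVP if it does not. Give the model the washed values from the chosen preparation.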